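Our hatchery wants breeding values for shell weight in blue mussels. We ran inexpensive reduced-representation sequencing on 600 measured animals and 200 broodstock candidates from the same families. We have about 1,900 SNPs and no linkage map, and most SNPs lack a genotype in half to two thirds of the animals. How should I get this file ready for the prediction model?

Let prediction of shell weight decide how you impute. Prepare a mean-filled file and a random forest file, then compare their correlations with held-out weights using one model and one set of repeated folds. Check within families too.

Don't screen the methods by how well they restore masked genotypes. With so many holes, median R² may be almost zero, yet this is where forests tend to beat means by most. Your model pools relationship evidence over all SNPs, and mean filling makes every mussel look more average.

For the forest file, use all 800 animals, no weights, and SNPs up to roughly 70% missing. Beginning with means, visit SNPs in order of increasing missingness, train 100 regression trees on each one's observed calls from the other SNPs, and update its holes without rounding. Repeat for at most ten passes, reverting one pass and stopping if sum((new − old)²)/sum(new²) rises.

Support for this comes from crops, mostly with random gaps, so your cross-validation must show whether mussels benefit.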